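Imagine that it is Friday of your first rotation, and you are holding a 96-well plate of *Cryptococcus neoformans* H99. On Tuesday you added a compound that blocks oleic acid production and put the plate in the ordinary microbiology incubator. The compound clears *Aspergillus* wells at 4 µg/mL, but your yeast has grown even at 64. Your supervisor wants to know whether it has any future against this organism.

Ask what those cells were breathing. Your incubator offers almost no carbon dioxide, whereas a lung offers about five percent. *Cryptococcus* rebuilds its membranes in response, which may explain why a seemingly useless lipid inhibitor can start working.

So make two plates from one culture. Give one air and the other five percent CO2, keeping both at 35°C for three days. Provided the untreated wells grow properly, clearing near 4 µg/mL under CO2 keeps the organism in your project. We know too little to promise that outcome, but you need both answers before giving up.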